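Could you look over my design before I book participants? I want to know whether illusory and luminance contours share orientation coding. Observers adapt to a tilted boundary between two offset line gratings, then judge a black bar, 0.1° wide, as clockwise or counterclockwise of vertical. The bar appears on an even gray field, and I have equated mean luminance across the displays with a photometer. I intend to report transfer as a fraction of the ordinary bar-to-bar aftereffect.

Put the test bar among lines that look like your adapting gratings. Keep their orientation, width, spacing, luminance, field and aperture, but make the lines continuous and place them midway between the adaptor's line positions.

Your present design changes the background along with the contour type. That alone can shrink an aftereffect to almost nothing, whatever the photometer reads. Your fraction inherits the problem, since only its denominator comes from matching backgrounds.

Retain gray for comparison, and add short, positionally jittered lines orthogonal to the inducers. To control for intersections, include matching lines that leave a 0.5° clear strip around the bar, with ends jittered by up to 0.3°. Equate total line length between these two short-line displays, and mean luminance throughout.

Counterbalance the adaptation blocks. Fit a logistic curve per condition, subtract each background's unadapted midpoint from its adapted midpoint, and compare within observers. Inspect the slopes in case texture simply makes judgments harder.

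Expect even matched transfer to fall well below your bar-to-bar reference. The evidence rests on few observers, so pilot the effect's size first.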